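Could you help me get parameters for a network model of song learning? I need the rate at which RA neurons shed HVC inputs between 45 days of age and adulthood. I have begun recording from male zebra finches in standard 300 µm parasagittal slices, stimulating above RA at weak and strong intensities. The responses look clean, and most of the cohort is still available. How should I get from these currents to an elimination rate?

Your rate depends on input counts, and those depend on how many axons survive slicing. HVC and RA sit at similar distances from the midline, but their connecting fibers can run out of a straight parasagittal section. Responses still look clean, and if the loss differs with age, your model will treat cutting damage as development.

1. Establish the plane before using more of the cohort. Bisect pilot brains at the midline. Mount one hemisphere flat and the other dorsal side down on a 26° ramp. I interpret that orientation as cut face against the ramp, dorsal edge lowest.

2. Section at 300 µm. Select the slice with the largest RA profile, wider than 600 µm, and the most arriving HVC fibers.

3. Clamp at −70 mV, block fast inhibition, and stimulate about 1 mm dorsal to RA. With an array, use the pair that evokes the most current. Call a response maximal only when a threefold stronger stimulus leaves it unchanged.

4. Obtain single-fiber amplitudes from successful trials at intensities where 25–75% of stimuli fail.

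5. Compare the cuts under identical conditions, preferably at both ends of your age range. Bigger maxima with comparable single-fiber amplitudes mean more connections survived. This check matters because only one laboratory's informal observation supports the tilt. If you see no gain, verify the ramp's direction and test angles on either side.

6. Standardize the cut, and do not pool counts from different geometries.

7. Calculate N as each cell's maximal current divided by its age group's mean single-fiber current. Compare that with 1/mean(single-fiber current/maximal current), using ratios from within cells.

8. Fit N against age, with cells grouped by bird, and use the slope as the net rate of change.

These counts assume linear summation and are lower bounds, so test how your model behaves when they are raised, including unequally across ages.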